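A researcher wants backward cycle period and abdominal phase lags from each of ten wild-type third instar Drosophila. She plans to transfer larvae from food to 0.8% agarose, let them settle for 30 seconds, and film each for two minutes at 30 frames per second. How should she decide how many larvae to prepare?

Model answer: The number depends on the chance that one subject yields a usable record, which here means several consecutive cycles of an infrequent behaviour. When that chance is tiny, ordinary allowances for dropouts fail, and replication mainly multiplies empty records.

Her larvae will average at most about a second of backward crawling per film, less than one typical cycle. Even several dozen could leave her short of ten.

She should first raise the yield by leaving a single dental floss filament tied around each thorax, indenting it without cutting. Through an unknown mechanism, this elicits bouts of 3–10 backward waves. The success rate per animal is undocumented, so she needs a pilot to find the fraction of tied larvae giving a straight bout of at least three waves with significant coherence. She should divide ten by that fraction and prepare a few extra.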